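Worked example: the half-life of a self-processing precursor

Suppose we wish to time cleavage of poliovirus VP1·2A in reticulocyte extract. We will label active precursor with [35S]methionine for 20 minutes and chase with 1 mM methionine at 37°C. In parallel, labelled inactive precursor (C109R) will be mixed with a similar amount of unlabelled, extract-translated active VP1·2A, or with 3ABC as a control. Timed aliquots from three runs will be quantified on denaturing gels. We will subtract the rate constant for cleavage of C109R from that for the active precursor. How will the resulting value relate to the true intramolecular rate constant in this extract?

The value will approximate the true intramolecular rate constant, within experimental error, and ln 2 divided by it gives the half-life for self-cleavage.

The active precursor can disappear by cutting itself or by being cut by another molecule, and the rate constants for these parallel routes add. C109R cannot cut itself but retains the cleavage junction, so with a similar amount of active enzyme present, its loss estimates the intermolecular route alone. Subtraction leaves the intramolecular part. The 3ABC mixture checks that any cleavage of C109R depends on 2A.

What if protease made in this extract cannot cut separate molecules at all? That would mislead us only if intermolecular cleavage failed in the C109R mixture while operating in the active sample, yet both contain the same extract and similar amounts of the same protease. If the route is absent, the observed cleavage really is intramolecular. The correction is then zero, and the active precursor's measured rate constant is already the one we want.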